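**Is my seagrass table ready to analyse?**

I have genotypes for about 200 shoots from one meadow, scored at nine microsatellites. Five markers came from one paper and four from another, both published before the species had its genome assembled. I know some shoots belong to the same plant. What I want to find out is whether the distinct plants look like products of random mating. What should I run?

Most people would clone-correct and send all nine markers straight to poppr's `ia`. But your two sources may have targeted the same repeat under different names. It happens even within one panel: in *Lecanosticta acicola*, MD1 contains MD11 and MD10 overlaps MD6, reducing ten markers to eight independent loci at best.

Such partners pass to offspring together, yet get permuted separately. That raises the association index r̄d and can falsely reject random mating. By calculation, one perfect duplicate among nine equally variable markers adds about 1/36, or 0.03. Neither clone correction nor extra shoots will cure it.

So BLAST your primers against the assembly first. Wherever products overlap, nest or sit side by side, keep only the marker you score most confidently. Call genotypes afresh, make sure the genotype accumulation curve still plateaus, and then clone-correct. Use `ia(x, sample = 999)` before and after correction, with the corrected run answering your question.

Finally, try the discarded partners instead. If significance appears only with both partners present, suspect the panel.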